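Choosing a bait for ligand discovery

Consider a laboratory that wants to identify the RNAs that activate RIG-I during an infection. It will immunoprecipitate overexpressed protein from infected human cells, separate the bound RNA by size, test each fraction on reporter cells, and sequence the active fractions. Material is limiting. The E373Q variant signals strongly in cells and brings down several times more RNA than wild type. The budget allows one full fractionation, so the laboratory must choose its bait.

The natural choice is the mutant, with a few times more RNA loaded per well to offset any additional host material. This is likely to produce a set of inactive fractions. RIG-I uses ATP hydrolysis to let go of host duplexes. When release fails, abundant host RNA apparently takes up the protein that would otherwise capture viral ligands. The recovered RNA is then essentially non-stimulatory. The mutant's own signaling misleads because it responds to host RNA that wild-type reporter cells disregard.

Wild type should therefore be the default bait. Any substitute must first pass a small test on unfractionated RNA.

First, establish background using infected cells expressing an irrelevant protein or an RNA-binding mutant. Second, identify the substitute's defect correctly. K270I, which is impaired in ATP binding, cannot signal but still recovers stimulatory RNA. Third, record yields and compare 28S:18S ratios before and after pulldown, looking for the 28S enrichment that suggests retention on ribosomes.

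Fourth, transfect equal masses, initially about 250 ng per well of a 24-well plate. Subtract background and obtain relative activity per mass, A, from a wild-type dilution curve. Fifth, calculate A × Y, where Y is the mutant-to-wild-type ratio of RNA yield per recovered protein. This product decides the choice. A value near one means that the ligands were merely diluted, whereas a much smaller value means that there is little activity for fractionation to recover. Signals at background give only an upper bound.

Sixth, measure viral RNA in inputs and pulldowns to distinguish poor capture from suppressed infection, and assay a mixture of both preparations to detect inhibition. If selectivity is also examined with purified proteins, supply ATP so that wild type can release ribosomes.

These checks matter because competition remains an inference, and the size of the loss is not precisely known. Other sensors and endogenous expression require their own tests.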